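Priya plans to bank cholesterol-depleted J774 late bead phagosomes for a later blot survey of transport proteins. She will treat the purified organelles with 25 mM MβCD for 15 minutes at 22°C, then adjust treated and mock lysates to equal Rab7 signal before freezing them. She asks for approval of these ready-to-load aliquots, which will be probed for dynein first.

Match the aliquots by phagosome count before lysis. MβCD removes approximately half the Rab7 and flotillin, while dynein persists with less clustering. Equalizing Rab7 would therefore put about twice as many treated phagosomes into every lane and fake a dynein increase.

Since laboratories get differing results, Priya should first blot equal counts for dynein and Rab7 separately. If both drop, she can report motor loss. If Rab7 alone drops, she should report dynein per phagosome and examine its arrangement and activity in intact organelles. Approve the bank once it is count-matched.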